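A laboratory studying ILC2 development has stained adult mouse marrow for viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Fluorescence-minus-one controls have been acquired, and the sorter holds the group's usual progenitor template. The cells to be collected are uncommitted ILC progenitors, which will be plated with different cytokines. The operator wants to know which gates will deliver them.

A gate is suitable when the target carries the selected marker at the moment of sorting. The choice can therefore be derived from the order in which markers change.

Uncommitted ILC progenitors (ILCPs) begin with high α4β7, express PD-1 and IL18Rα, and lack IL17RB and ST2. Along the ILC2 path, IL17RB rises as α4β7 falls. PD-1 is then lost, ST2 appears, and finally IL18Rα declines. It follows that an α4β7⁺ gate undercounts late committed precursors, which must be collected as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ without it.

Here, however, the requested cells are ILCPs. They precede the decline in α4β7, and any decline during culture has no bearing on their recovery. The conventional gate is appropriate, and the sort proceeds as usual.

1. Because ILCPs lack mature lineage markers, take live singlets negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Because they express the IL-7 receptor but lack the Flt3 of common lymphoid progenitors, retain CD127⁺ CD135⁻ cells.
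3. Because their integrin expression is still high, apply the α4β7⁺ gate.
4. Because ILC2s must be removed, select ST2⁻ IL18Rα⁺ cells. CD25 is less reliable for this purpose, as a small minority of ILC2s lack it.
5. Because IL17RB marks entry into the committed stages, collect PD-1⁺ IL17RB⁻ cells.

Place the boundaries using the controls already acquired, with the sample's ILC2s as the positive reference for ST2 and IL17RB.

The reasoning gives a prediction that routine backgating can test. With step 3 temporarily switched off, the cells reaching step 5 should still lie mostly inside the α4β7⁺ region. Surface phenotype cannot prove the potential of an individual cell, which requires clonal culture, but the usual template is the right way to obtain this starting population.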